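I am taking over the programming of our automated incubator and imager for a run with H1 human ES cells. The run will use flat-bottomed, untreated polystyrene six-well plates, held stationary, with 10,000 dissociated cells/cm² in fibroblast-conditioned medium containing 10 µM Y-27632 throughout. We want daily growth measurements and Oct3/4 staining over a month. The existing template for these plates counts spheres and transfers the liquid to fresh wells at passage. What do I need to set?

My first job is to replace the sphere template with an adherent-cell routine. In this medium and at this density, H1 cells attach to untreated polystyrene and self-renew mostly as individuals. A stationary well offers the same surface as a dish. The template would overlook the cells, then leave them behind when it transferred the liquid.

These are the settings I need.

1. I will focus on the well bottom and set the software to count single attached cells, recording small clusters separately. I will compare its outlines with a few images by eye.

2. I will calculate the inoculum from growth area. At about 10,000 cells/cm², a 9.6 cm² well takes roughly 96,000 cells.

3. Every medium reservoir gets 10 µM Y-27632. People who use this culture find that most cells fail to attach without it. It also relaxes the junctions that hold colonies together, a plausible contributor to the spacing, although the attachment itself is unexplained.

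4. I will specify conditioned medium and these exact plates. Experience at the bench says that mTeSR will not support attachment to bare plastic. If we must switch to it, I will coat with poly-D-lysine, keep the density and dose, and allow for more clustering and somewhat slower growth.

5. Shaking during incubation stays off, and I will not accept ultra-low-attachment plates as substitutes, since I cannot predict the outcome with either change.

6. I will program a trypsin-EDTA passage every 3–4 days, returning to the original density, because clusters develop as numbers rise. Growth slightly below our Matrigel rate should not trigger an alarm.

7. I will reserve wells for Oct3/4 staining in place and collect cells for karyotyping, as continued growth does not establish that the chromosomes stay normal.

I will save this as a new protocol and start the run with bottom-focused cell counts.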